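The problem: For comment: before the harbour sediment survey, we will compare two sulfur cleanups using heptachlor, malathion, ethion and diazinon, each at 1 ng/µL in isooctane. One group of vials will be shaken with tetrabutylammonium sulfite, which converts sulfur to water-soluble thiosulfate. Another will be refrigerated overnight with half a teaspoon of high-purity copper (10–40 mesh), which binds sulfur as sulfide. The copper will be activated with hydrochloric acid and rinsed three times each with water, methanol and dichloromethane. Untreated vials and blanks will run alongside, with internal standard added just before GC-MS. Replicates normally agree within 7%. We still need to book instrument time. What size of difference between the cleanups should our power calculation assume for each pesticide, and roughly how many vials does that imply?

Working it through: Copper has a reputation for destroying heptachlor and organophosphorus pesticides, which suggests assuming a near-total loss and running three vials per group. That is background knowledge, however, and the same losses could come from leftover acid, surface salts or a large area of fine powder, without being inevitable for copper.

This protocol uses coarse, pure granules, nine rinses and refrigeration, all of which should reduce such losses. Overnight contact still leaves a real risk, but a dramatic difference cannot be assumed. Nor is sulfite necessarily harmless, since malathion is susceptible to hydrolysis in mildly alkaline water. Similar losses in both treatments would leave little difference between them, although the untreated vials would reveal that case.

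Evaporation and injection variability are lesser concerns, because an internal standard added to the whole recovered extract corrects for final volume and injection while leaving cleanup losses visible. Contamination is covered by the blanks.

The remaining ambiguity is that excellent recovery would look identical whether the copper was gentle or had reoxidised and stopped working. These solutions contain no sulfur, so nothing in the design distinguishes the two. A sulfur-spiked vial for each cleanup, checked for disappearance of the sulfur peak, would do so.

The stated facts do not support four separate effect sizes. Recoveries may well be high with both methods, with malathion the likeliest exception, but confidence in that forecast is modest. The calculation should therefore use the smallest difference that would change the choice of method, for which 15 percentage points is reasonable. Treating 7% as a standard deviation, 80% power at a two-sided 5% level requires about five vials per group, or seven after allowing for four comparisons. All four pesticides can share each vial.

The booking should assume 15 points for every pesticide and cover seven copper, seven sulfite and seven untreated vials, plus three blanks and the two sulfur checks. That makes 26 vials, excluding calibration standards.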